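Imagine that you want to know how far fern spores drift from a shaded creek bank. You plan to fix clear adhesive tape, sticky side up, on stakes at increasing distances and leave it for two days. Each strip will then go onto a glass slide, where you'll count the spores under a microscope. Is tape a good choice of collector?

It is. You'd hesitate if you were after airborne wildlife DNA, where adhesive plate seals give non-specific PCR bands and dry cotton extracted with Blood & Tissue is the starting choice. But look at where these strips are going: straight under the objective. Nothing has to be extracted or amplified, and the glue holds each spore where you can see it. So expose equal areas at equal heights, count the spores, divide by area and time, and plot that rate against distance. Use the tape.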